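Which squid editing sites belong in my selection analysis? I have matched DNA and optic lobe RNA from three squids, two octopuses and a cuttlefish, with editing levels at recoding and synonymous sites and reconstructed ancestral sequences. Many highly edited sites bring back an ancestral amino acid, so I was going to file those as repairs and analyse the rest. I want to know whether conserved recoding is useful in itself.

Keep them. Ancestry shows only that G was once tolerated, which useful editing also requires.

Call ancestral editing without the tested species. Count recoding and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw). If editability is worthless and weak sites prefer A, at least NG = N − S × Nw/Sw prefer G. Expect at least NG × RS + (N − NG) × RN substitutions, using background synonymous (RS) and nonsynonymous (RN) A-to-G rates. Significantly fewer supports adaptation collectively.

Labs' coleoid results conflict for unknown reasons, so vary your species and ancestral calling rule separately.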